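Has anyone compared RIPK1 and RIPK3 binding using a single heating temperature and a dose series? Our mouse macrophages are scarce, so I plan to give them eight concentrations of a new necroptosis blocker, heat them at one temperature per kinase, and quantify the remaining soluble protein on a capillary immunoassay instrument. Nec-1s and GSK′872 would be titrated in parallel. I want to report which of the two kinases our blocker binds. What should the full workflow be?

Move the RIPK3 decision to recombinant mouse kinase domain before you use any macrophages. A single-temperature dose response depends on the ligand displacing the melting curve. GSK′872 does not detectably displace that of endogenous RIPK3, even at 20 µM, so expect a flat titration with capillary detection too. It does stabilize and inhibit the purified protein, which gives you a working control.

1. Prepare 25 µl reactions containing SYPRO Orange and 6–12 µg of either kinase domain. Dilute your blocker threefold from 30 µM. Include vehicle and, for RIPK3, 30 µM GSK′872.

2. Record fluorescence from 25 to 80 °C at 1 °C per minute. Discard points after each peak and fit a Boltzmann sigmoid to obtain Tm.

3. Subtract the vehicle Tm and fit ΔTm = ΔTmax × C/(K + C), where C is concentration. K is an apparent affinity and may be over ten times the enzymatic IC50.

4. Verify by ATP-site competition or ADP detection. For the latter, incubate 10 nM RIPK3 or 200 nM RIPK1 with 10 µM ATP for four hours. Let 1 µM GSK′872 define total RIPK3 inhibition.

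5. Spend your cells on RIPK1. Treat for an hour with 20 µM blocker, alongside vehicle and Nec-1s, then heat for three minutes across 44–52 °C. Run your dose series at a temperature where Nec-1s separates clearly from vehicle.

6. Trust negatives only where the control responded. If GSK′872 shifts and inhibits purified RIPK3 and your blocker does neither, it probably does not target that domain. Reduced phospho-RIPK3 after TNF is no substitute, because RIPK1 inhibition also causes it.

The absent cellular shift is unexplained and rests on limited western blotting, which could miss small changes. With spare cells, check 49–57 °C on your instrument, recentering on the vehicle curve. A ligand that reproducibly shifts RIPK3 there could become your cellular control. Until then, flat RIPK3 data are uninformative.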